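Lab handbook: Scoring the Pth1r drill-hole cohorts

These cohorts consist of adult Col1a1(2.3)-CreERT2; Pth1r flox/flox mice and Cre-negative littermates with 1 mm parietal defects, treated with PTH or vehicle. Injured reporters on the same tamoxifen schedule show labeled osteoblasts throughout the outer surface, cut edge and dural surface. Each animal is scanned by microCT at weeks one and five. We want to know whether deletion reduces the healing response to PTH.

The standard readout is pooled microCT bone volume, whose weakness is that untargeted tissue can hide a local loss. That happens with SMA-CreERT2, which mostly misses the dural surface and its roughly 60% share of new bone. Such drivers call for separate histological tracing at each site. Here the reporter labels all three sites, so proceed with microCT as usual.

1. Use identical scan settings and one calibrated threshold, because changes in either alter apparent bone volume.
2. Center a cylinder of fixed size on each defect, including both surfaces and a margin of surrounding skull. Repair bone also grows outside the hole.
3. Record bone volume and open defect area with group identities concealed, so that expectations cannot influence placement.
4. Calculate each mouse's change from week one to week five. This helps account for differences in the original bone and hole size.
5. Fit genotype, treatment and their interaction, because the interaction tests whether deletion alters the PTH response.
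6. Report the estimate with its confidence interval to show its precision. Tracing individual compartments is unnecessary for this question, since deletion reaches every site contributing new bone.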